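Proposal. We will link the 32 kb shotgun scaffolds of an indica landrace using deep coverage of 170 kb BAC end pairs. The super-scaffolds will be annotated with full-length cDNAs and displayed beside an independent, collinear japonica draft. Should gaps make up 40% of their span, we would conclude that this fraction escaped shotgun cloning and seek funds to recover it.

Review. That conclusion would not follow, because the links greatly outreach the pieces they connect. Under those conditions neighbors get sorted into separate, interwoven chains, and one chain's holes contain another's sequence. These BACs join roughly every fifth scaffold, and deep coverage is no guarantee against interweaving. The gap fraction would be overstated, and you could pay to recover DNA you already hold.

Please establish neighbor order before using the BACs. The japonica draft, even in fragments, allows this without further sequencing. Find unique anchors between the assemblies and join scaffolds that follow one another on a japonica scaffold, with at least two supporting observations per join. Import order, orientation and approximate spacing, but no bases. Then add BAC pairs, verify collinearity on a genetic map, and estimate what is missing using your original scaffolds and unassembled reads.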